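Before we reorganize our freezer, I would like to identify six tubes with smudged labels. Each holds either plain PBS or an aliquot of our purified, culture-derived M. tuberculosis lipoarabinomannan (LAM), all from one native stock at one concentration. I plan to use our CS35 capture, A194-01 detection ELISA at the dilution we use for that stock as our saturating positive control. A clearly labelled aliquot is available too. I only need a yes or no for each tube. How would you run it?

Your plan will work as it stands. The state of the antigen matters with this pair when you are trying to reach saturation with little material, because native LAM takes about 8 to 10 times the concentration that base-deacylated LAM does. Your test dilution already puts the native stock on the plateau. Treatment would leave a positive tube positive and a buffer tube negative, while adding transfers in which tubes could be confused.

1. Give each tube a new, permanent number before opening it.
2. Coat enough wells for duplicates of all six tubes and the controls, using CS35 at 10 µg/mL in PBS overnight at 4 °C.
3. Wash the wells and block them for 60 minutes in 1% BSA.
4. Dilute a sample from each tube in PBS exactly as you would your positive control. Do the same with the labelled aliquot, and use fresh PBS as the negative. Change tips every time, since carryover is the easiest way to get a false yes.
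5. Load the wells and leave them for 90 minutes at room temperature.
6. Wash, and add biotinylated A194-01 at 250 ng/mL for your normal incubation.
7. Wash again, add streptavidin-HRP for 25 minutes, and give a final thorough wash. Develop with TMB, stop and read.

Look at the controls first. The labelled aliquot should give its customary full signal, and the PBS should stay at background. If either fails, repeat the plate before calling any tube. Each unknown should then resemble one control or the other. Retest any intermediate reading or discordant duplicate from a fresh dilution, and do not convert plateau readings into concentrations.

Run the samples untreated, relabel the tubes that match the positive control as LAM, and discard those that match the blank.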